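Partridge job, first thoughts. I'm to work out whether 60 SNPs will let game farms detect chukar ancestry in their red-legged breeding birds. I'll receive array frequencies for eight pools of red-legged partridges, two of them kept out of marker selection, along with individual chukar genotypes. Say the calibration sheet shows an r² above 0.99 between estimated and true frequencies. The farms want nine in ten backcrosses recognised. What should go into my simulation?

Frequencies from pooled DNA can track the truth almost perfectly and still give too high an Fst. Where that happens, reserved pools share the bias, so neither they nor the r² settles it for these birds.

My first request will be individual genotypes for the members of one pool at all 60 SNPs. I'll compute Fst against the same chukars both ways and leave the frequencies alone if the pool is no higher.

Otherwise, or if no DNA remains, I'll build a tougher simulation, without assuming it is the more accurate one. Red-legged frequencies of 0 become 0.025, and those of 1 become 0.975. For each red-legged frequency f, I'll sample Beta(kf, k(1 − f)) at k = 200 until a value lands closer to the chukar frequency. Simulated parental Fst should lose at least the measured excess, or about 7% if unmeasured, and I'll lower k until it does.

Marker selection needs its own run on populations unused in choosing SNPs. I'll recommend the panel if that run, the original and any tougher version all recognise nine in ten backcrosses.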